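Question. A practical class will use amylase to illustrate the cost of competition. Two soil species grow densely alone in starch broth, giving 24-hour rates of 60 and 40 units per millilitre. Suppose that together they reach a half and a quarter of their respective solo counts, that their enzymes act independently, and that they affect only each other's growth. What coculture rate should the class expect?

Model answer. We are asked for output at a new population size, given only one point on each output curve. One point cannot distinguish a total that rises steadily with numbers from one that has already levelled off. In the second case, many producers can vanish with little effect.

Proportional scaling gives 30 + 10 = 40 units. However, secreted amylase can saturate with density, and if both species remain on their plateaus the rate will be near 100. A class expecting 40 would then infer that competitors stimulate secretion, although only cell numbers had changed. The information given places the answer between about 40 and 100.

To fix the value, grow each species alone to several final densities spanning its mixed and solo counts, using the same starting starch and harvest time. Plot rate against density and compare saturating and proportional fits. Read the first species' curve at half its solo count and the second's at a quarter, and add the readings. Present this expectation beside the plain sum of 100 units, with the difference as the activity lost through population change.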